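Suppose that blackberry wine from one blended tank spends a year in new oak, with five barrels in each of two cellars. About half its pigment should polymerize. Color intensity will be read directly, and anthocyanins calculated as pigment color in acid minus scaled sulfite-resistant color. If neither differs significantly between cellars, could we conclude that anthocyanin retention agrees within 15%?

Unequal starting wine is the obvious concern, but one tank fills every barrel. More troubling is that one outcome is a difference between two readings. As such readings approach each other, modest shifts in either become large relative to what remains. Here polymerization enlarges the subtracted term, so barrels of similar color could give scattered anthocyanin values that conceal a real cellar effect.

In grape wine after a year in new oak, this assay's between-barrel coefficient of variation (CV) can be 30–50%, about ten times that of color intensity, probably in part through this magnification. If blackberry behaves similarly, the conclusion is unsupported: at 37%, detecting a 15% difference with 80% power takes about 96 barrels per cellar.

Calculate each cellar's CV from individual barrels and report the confidence interval for the difference. Before enlarging the trial, run the same samples by liquid chromatography or the pH-differential assay. These can give CVs of 3–10% in other wines, for unknown reasons, so confirm the advantage before switching.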